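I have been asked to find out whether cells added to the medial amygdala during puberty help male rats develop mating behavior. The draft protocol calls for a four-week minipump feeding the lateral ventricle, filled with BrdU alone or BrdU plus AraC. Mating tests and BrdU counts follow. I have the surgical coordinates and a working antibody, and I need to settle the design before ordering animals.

Ventricular BrdU and AraC act mainly on progenitors near the ventricles, even over four weeks, probably because they are cleared before spreading far. This draft could leave my amygdala sections nearly blank in both groups.

I will take BrdU out of the pump and inject both groups intraperitoneally, once daily throughout treatment. General practice suggests 50–200 mg/kg, and I want the lowest dose that gives reliable counts without impairing growth.

That only repairs the labeling. AraC may still miss the amygdala, and normal mating would then tell me nothing about its new cells. So I need a pilot comparing AraC with vehicle, counting the amygdala and, as a positive control, the anteroventral periventricular nucleus. For each, knockdown is 1 − (mean AraC count ÷ mean vehicle count).

If both fall, I proceed. If neither falls, I check delivery and dose. If only the control falls, I must validate local infusion or change targets. The evidence on reach is only qualitative, so my own counts will decide.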